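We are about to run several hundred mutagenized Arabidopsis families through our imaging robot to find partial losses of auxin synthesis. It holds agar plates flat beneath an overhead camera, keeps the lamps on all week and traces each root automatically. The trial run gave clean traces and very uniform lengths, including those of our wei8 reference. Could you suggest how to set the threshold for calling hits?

Change the growth setup before choosing a threshold. Flat plates under constant lamps mask weak auxin shortage, so a screen that overlooks wei8 may overlook your targets too. Rack the plates vertically for three unlit days and four continuously lit days, loading them into the robot only for final imaging. Have it calculate downward displacement over traced length, and set the cutoff once wei8 clearly separates from wild type. Pilot this first, since the evidence beyond wei8 is thin. Check hits for meristem degeneration, and confirm them by rescue or auxin measurement.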